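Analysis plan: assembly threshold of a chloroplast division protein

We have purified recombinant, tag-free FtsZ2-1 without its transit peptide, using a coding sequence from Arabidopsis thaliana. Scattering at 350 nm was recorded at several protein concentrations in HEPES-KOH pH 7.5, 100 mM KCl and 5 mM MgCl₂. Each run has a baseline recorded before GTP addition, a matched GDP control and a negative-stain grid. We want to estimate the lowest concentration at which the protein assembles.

The traces will be analysed as collected. A near-neutral buffer would be a concern with Physcomitrella FtsZ1-2 or FtsZ2-1, which aggregate under such conditions and are assayed in sodium-free glycine at pH 10. Our protein shares an isoform name but comes from Arabidopsis, whose FtsZs work in conventional buffers. No buffer change is needed.

1. Subtract each run's initial baseline, then subtract any change in its GDP control to isolate the GTP-dependent signal.
2. Average the corrected signal over the plateau. Flag traces that are still rising, since their final readings underestimate assembly.
3. Plot the plateau signal S against protein concentration C, and fit S = aC + b over the rising, linear range.
4. Report the critical concentration as −b/a, with a confidence interval.
5. Inspect the grids for filaments and bundling. Bundles scatter disproportionately, so a change in bundling across concentrations could distort the fit.

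The estimate will be reported together with the buffer composition and temperature, because the threshold depends on both.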